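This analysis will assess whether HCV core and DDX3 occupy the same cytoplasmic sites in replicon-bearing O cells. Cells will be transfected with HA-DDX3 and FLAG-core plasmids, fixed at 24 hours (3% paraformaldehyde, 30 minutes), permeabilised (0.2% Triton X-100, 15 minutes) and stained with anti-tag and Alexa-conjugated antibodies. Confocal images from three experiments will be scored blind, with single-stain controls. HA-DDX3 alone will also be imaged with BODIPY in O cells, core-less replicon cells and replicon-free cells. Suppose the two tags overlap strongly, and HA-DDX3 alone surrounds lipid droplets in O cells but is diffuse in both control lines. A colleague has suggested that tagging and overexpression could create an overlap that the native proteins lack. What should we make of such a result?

Your images report where the tags are, so the first question is whether two abundant proteins could overlap without any recruitment. They could, through diffuse cytoplasmic signal or shared aggregates, and excess DDX3 can form stress granules. Your single-stain controls address bleed-through but cannot settle that.

The HA-DDX3-only comparison is much more telling. O cells carry a genome-length replicon and make their own untagged core, which coats lipid droplets. If the tag or overexpression sent DDX3 there, you would see rings in the control lines too. If viral replication alone did it, you would see them with the core-less replicon. Diffuse staining in both argues against these explanations, and the rings appear without any FLAG-core. The same comparison makes a fixation or Triton artefact unlikely, because all three lines receive the same treatment.

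I would take the result as good evidence that core and DDX3 share cytoplasmic sites, with core most likely recruiting DDX3 to lipid droplets. Your colleague's artefact is unlikely to explain the pattern. DDX3 is still tagged throughout, so staining the endogenous proteins would show how much native DDX3 is recruited, and confocal overlap does not establish direct binding, but your colocalisation reading stands.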